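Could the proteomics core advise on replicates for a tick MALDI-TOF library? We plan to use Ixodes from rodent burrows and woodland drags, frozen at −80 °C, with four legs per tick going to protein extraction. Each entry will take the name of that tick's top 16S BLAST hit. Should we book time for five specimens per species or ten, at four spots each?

Counting specimens per species assumes that the species are known, and yours will each be copied from one outside record. Replication averages away random variation, but a mistake in a shared source repeats in every replicate, so that the agreement looks like confirmation.

Here the name travels from GenBank to your tick, to its spectrum, and on to every future identification. Burrows may well yield I. acuminatus, whose 16S can match JN248424.2, a complete mitogenome labelled I. ricinus, at 100%. Ten such specimens would give you a beautifully reproducible entry that overreports I. ricinus.

Since even a perfect mitogenome hit can misname a tick, please settle identities before booking. Check that every plausible local species has several independent 16S references, adding your own vouchers where needed. Put references and queries in a bootstrapped maximum-likelihood tree of the exact amplicon, and set aside records that fall away from their namesakes. Keep the bodies, and admit a tick to the library only when morphology and COI agree with its placement. Then send us the confirmed count for each species, and we'll schedule replicates from that.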